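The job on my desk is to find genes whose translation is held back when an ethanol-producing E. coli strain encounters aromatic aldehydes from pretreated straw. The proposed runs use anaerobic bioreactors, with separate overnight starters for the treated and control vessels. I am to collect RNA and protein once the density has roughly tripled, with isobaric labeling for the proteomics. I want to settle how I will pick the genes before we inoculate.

A quick list of induced transcripts with flat proteins would claim translational repression that this sample cannot establish. Most genes agree this early, but frmA and sulfur assimilation transcripts go up twofold or more while their proteins are abundant in both conditions and scarcely differ.

A tripling is about 1.6 doublings, so a third of my biomass will be starter material. The mRNA will be minutes old, while most proteins stay until growth dilutes them. I also know that in stationary phase the untreated cells become the stronger expressers of these genes. If my control starter reaches that state and passes its proteins on, as I expect, the control's old supply could mask new synthesis in the treated vessel.

Here is what I will do.

1. I will freeze cells from both starters and record densities, calculating doublings as log2(harvest density/initial density).
2. I will keep the early harvest, which reads current transcripts well, and add another comfortably beyond fivefold growth. Agreement improves overall by then, though sulfur assimilation genes stay out of step. Fivefold is only a guide, and I must note whether the growth phase has shifted.
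3. I will look at protein abundance alongside ratios. Since the labels compress ratios, I will center the RNA and protein log ratios on their own means and divide each by its own standard deviation.
4. I will measure FrmA and one sulfur assimilation protein in both starters by targeted assay.
5. I will compare their RNA and protein after a tripling in cultures seeded from overnights and from starters held in prolonged exponential growth. If the control overnight is rich in them and exponential starters remove the gap, I will change starters.

The early findings will be written up as transcript induction with no detectable protein difference at about 1.6 doublings. I will propose altered translation or turnover only for genes whose mismatch survives the later harvest and cannot be explained by starter levels, compression or lag.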